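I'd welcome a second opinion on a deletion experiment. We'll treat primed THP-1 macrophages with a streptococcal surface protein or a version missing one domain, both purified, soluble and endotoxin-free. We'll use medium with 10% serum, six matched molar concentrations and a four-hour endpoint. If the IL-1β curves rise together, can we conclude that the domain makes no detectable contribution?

Equal responses to equal inputs can deceive when one sample has an unrelated advantage that lifts its score. With whole bacteria, macrophages may engulf more of a deletion mutant, especially after serum coating, and the larger load may hide weaker IL-1β induction. Testing that takes uptake measurements plus matched loads or a verified block.

That problem requires bacteria to be engulfed in different numbers. You are adding soluble, purified proteins at concentrations that you set, so there is no bacterial load to differ.

Go ahead and compare the curves across independent experiments. If they coincide through their rising portions, report that removing the domain has no detectable effect on this protein's induction of IL-1β over the range tested.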